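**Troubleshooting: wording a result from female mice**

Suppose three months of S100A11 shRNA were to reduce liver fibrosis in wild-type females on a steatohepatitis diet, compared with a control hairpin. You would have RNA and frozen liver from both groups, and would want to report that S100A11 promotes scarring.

Most people would first run qPCR on related genes. Yet in male Pten-deficient liver, prolonged S100A11 shRNA lowers S100A10 protein without lowering its mRNA, and S100A10 silencing itself reduces diet-induced fibrosis. Your females may share that loss, so blot both proteins in seven or eight livers per group.

You could safely write, "S100A11 shRNA treatment reduced fibrosis." Claiming that either protein was responsible would overreach. If S100A10 proves low, test its knockdown alone in your model, since labs' results diverge, particularly on steatosis. Keep the treatment wording until S100A10 is verified unchanged or restored.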